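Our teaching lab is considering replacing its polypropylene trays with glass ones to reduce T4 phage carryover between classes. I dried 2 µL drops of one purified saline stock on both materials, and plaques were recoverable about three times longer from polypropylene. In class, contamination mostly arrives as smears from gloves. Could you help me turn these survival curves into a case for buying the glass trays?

The time a dried virus remains detectable depends strongly on how many infectious units occupy each square millimeter of wetted surface. Your drops probably covered around 12 mm² on clean glass and 2.5 mm² on polypropylene. That roughly fivefold density gap could explain much of your result, and it may shrink when a glove does the spreading.

Before ordering, photograph drops on both materials beside a ruler and measure their areas. Then rerun at equal density. Liquid will probably retract from a marked patch on polypropylene, so adjust concentrations using target density × footprint / drop volume. With those footprints, 10⁴ units/mm² requires 6 × 10⁴ units/µL for glass and 1.25 × 10⁴ for polypropylene. Confirm that both start several logs above detection, and report their differing doses and drying times.

Run a tenfold dilution alongside, since evidence on plastics is thin. If glass still clears sooner at matched density, you have support for buying it, although soiled smears need their own check. If the difference vanishes, its advantage may be limited to freely spreading splashes.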